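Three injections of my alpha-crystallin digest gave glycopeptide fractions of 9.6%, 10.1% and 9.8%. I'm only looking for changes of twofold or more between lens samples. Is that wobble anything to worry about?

No, that's good repeatability. Your injections average 9.8% with a coefficient of variation of about 2.6%, while a twofold change would take you to roughly 5% or 20%.

Differences between lenses and between digests will probably be larger, so spend your instrument time on independent samples, with one injection each. Five or six per group is a sensible start, counting animals or donors rather than paired lenses.

Keep the digestion, source settings and peak integration the same throughout, and randomize the run order. If you have some of this digest left, inject it every eight to ten samples as a ready-made check on drift.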